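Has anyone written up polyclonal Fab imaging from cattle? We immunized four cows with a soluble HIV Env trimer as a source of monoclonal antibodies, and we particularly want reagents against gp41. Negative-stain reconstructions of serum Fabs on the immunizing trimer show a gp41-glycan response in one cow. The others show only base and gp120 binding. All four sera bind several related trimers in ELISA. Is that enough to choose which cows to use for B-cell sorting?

I wouldn't exclude three cows yet. Antibodies to conserved gp41 sites can go unseen on the immunizing trimer and appear on a related one, perhaps because fewer strain-specific Fabs bind it. Pick a stable, native-like trimer from your ELISA panel that the herd never received and that retains your target site. Prepare separate complexes for all four cows, matching your earlier conditions and particle counts, and shortlist any cow positive on either trimer. Evidence for this is limited and comes from rabbits, so check a cow by competition binding before dropping it.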